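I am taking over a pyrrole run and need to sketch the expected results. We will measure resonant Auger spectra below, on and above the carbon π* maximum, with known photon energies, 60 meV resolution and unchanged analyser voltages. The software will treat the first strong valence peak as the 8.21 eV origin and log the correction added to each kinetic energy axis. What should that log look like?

A stable instrument ought to give a constant. But the software finds its standard by prominence, while we vary something that controls prominence. A rule like that can jump from one member of a series to another without any warning.

Well below resonance, the origin should dominate and the correction should be right. On resonance, the molecule starts to deform before it decays, feeding other vibrational levels of the ion, and good resolution won't restore a lost origin. Those levels give slower electrons, so selecting one makes the correction too positive. I expect a hump or steps near the absorption maximum, perhaps a tenth of an eV or a few tenths high, which could pass for analyser drift.

For a trustworthy log, I should give up the sharpest direct line in favour of the band that looks most alike on and off resonance. I'll test every isolated one-hole band against a calibrated direct spectrum, at matched resolution and at each energy, starting with the one peaking near 9.2 eV. The software will get the chosen peak's direct binding energy as BE_ref and its resonant position as KE_ref, and will add Δ = (hν − BE_ref) − KE_ref. That log should be nearly flat, and if it still follows the absorption I'll check it against a calibrant gas.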